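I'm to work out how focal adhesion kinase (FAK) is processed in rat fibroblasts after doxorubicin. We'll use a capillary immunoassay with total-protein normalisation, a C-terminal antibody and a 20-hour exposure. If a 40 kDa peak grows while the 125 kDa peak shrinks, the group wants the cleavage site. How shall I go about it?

Uneven loading is the obvious concern, but the normalisation handles it.

What bothers me is inferring a molecule's history from its length. Different routes can end at one size, and the anticipated route absorbs them all. A reverse transcriptase jumping to the wrong template can make a product as long as the intended one, inflating the apparent success rate. My capillary likewise sorts only by size, so I could score newly made protein as debris.

There is a candidate. Genotoxic stress in mouse fibroblasts induces FRNK, FAK's separately transcribed C-terminal portion, while FAK declines independently. Reciprocal peaks wouldn't prove cleavage, even with active caspases. For rat cells and doxorubicin this is only a suspicion.

I'll therefore knock out an upstream FAK exon, preserving the internal promoter, and treat those cells beside the originals. A peak induced without FAK can't derive from it. I'll also assay FRNK's unique first exon by RT-PCR. Site mapping waits until the peak proves to need the full-length protein.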